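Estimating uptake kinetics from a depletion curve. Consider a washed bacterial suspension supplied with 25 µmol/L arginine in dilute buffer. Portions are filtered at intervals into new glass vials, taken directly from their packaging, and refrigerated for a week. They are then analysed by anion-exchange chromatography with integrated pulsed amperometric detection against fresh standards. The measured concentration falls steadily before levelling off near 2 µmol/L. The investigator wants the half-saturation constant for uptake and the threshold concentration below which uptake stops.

Measure water blanks stored in the same vials for the same week before fitting either parameter. Arginine is barely retained on this column, and unwashed glass contributes a peak at almost the same position. Its size can rise from about half a micromole per litre of apparent arginine to two or three over a refrigerated week. Fresh standards cannot cancel that increase. Because the error is roughly additive, it lifts the tail of the curve, mimicking an uptake threshold and distorting the half-saturation constant. Allowing for adsorptive loss would worsen the error.

Inject pure water from fresh and stored vials, and convert each peak to apparent arginine, b. At true concentration C, the bias is about 100 × b/C percent, and it stays below 5% only when C exceeds 20b. Local measurement matters because the substance is unidentified and the evidence on its size is sparse.

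If the stored blank approaches the plateau, these data do not establish a threshold. Repeat the experiment with samples, standards and blanks in polypropylene, check its stored blanks too, and fit the new curve.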